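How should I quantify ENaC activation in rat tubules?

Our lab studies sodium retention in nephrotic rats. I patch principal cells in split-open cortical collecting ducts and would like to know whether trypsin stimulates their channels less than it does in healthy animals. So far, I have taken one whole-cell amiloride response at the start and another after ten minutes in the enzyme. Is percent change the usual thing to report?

I would change the schedule first. In mouse tubules, the response to 20 µg/ml trypsin generally peaks by 3–5 minutes and then recedes, while collecting duct current also drifts upward untreated. If rats behave similarly, your ten-minute value combines faded activation with accumulated drift.

Those timings rest on one laboratory's mouse work, so run rat pilots to find the peak, then lock in one early reading time for everybody.

Alternate washout and 4 µM amiloride in continuous two-minute cycles, checking that the block reverses fully. Keep 2 µg/ml soybean trypsin inhibitor in the enzyme-free baths. After two baseline cycles, switch both solutions to trypsin. Divide the amiloride-sensitive current at your chosen time (+3 minutes in mice) by its value at −1 minute.

Crucially, do the same in other cells with a sham solution change, separately for nephrotic and healthy rats, as their drift could differ. Report each treated cell's ratio minus its own group's mean sham ratio, plus absolute currents. When you plot the time courses together, real activation should pull rapidly away from the shams.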